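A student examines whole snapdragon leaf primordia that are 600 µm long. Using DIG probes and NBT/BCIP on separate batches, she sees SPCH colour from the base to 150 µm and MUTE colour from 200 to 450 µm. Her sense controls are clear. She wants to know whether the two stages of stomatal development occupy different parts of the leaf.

Question 1. Does the 50 µm gap establish separate domains?

No. Colorimetric detection can reveal a strong basal zone while missing individual SPCH cells beyond it, possibly well inside the MUTE region. Clear sense controls say nothing about missed signal.

Question 2. What should she do next?

She should switch to tyramide amplification, and can keep her separate batches. After washing, peroxide quenching and blocking, she applies mouse anti-DIG, peroxidase-conjugated anti-mouse and fluorescent tyramide, washing between them and titrating against sense controls. She then stains for two days in ClearSee plus 1% Calcofluor White and scans all 600 µm by confocal microscopy. The outermost epidermal cells with clustered granules define each domain. Only a claim of co-expression within cells would require both probes together.

Question 3. Could she simply extend the old boundary by a standard percentage?

She could not. The effect rests on limited, qualitative evidence, and for some genes and species the stains agree. She must compare them on equally long snapdragon primordia to find out.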